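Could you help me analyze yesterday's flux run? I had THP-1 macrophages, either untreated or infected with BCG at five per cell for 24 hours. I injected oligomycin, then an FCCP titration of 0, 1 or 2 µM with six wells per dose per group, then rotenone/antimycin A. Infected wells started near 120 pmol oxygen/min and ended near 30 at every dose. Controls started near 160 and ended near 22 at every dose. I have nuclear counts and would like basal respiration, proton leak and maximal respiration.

You can use the ordinary equations, with each well supplying its own background.

The thing to rule out at this bacterial load is a rise in non-mitochondrial oxygen consumption after FCCP and the final inhibitors. When that happens, the background is overstated, basal respiration and leak can fall below zero, and you have to take the background from wells spared FCCP. Your titration already includes such wells at 0 µM, and they ended at the same rate as the others in their group. FCCP has therefore not inflated your background.

1. Look over the individual traces for failed injections or lost cells, and confirm that the cell-free blanks are steady.
2. Divide each well's rates by its nuclear count, since infection may have changed the number of attached cells.
3. Take the lowest rate after rotenone/antimycin A as that well's non-mitochondrial consumption. The somewhat higher value in infected cells is plausible, because infection alone can raise it.
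4. Subtract this from the last measurement before oligomycin to get basal respiration. Before normalization, your figures give about 90 pmol/min for infected wells and 138 for controls.
5. Subtract it from the lowest measurement after oligomycin to get proton leak. The remainder of basal respiration is ATP-linked. All doses can contribute to these three parameters.
6. Identify the FCCP dose giving the highest stable response in each group. In those wells, subtract the non-mitochondrial rate from the peak to get maximal respiration. If the response is still climbing steeply at 2 µM, extend the titration before calling it maximal.
7. Average the wells within each group and repeat with independent infections before testing the difference, because wells on one plate are technical replicates.

Yesterday's plate can stand as your first replicate without any correction.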